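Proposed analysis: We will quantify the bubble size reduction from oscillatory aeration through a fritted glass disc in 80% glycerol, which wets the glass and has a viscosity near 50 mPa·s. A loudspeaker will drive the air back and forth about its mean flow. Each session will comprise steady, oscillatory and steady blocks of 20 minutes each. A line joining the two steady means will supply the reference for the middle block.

Reviewer's comment: This treats a measurement made after an intervention as evidence of what would have happened without it. That holds only if the apparatus recovers promptly. Otherwise, part of the intervention's effect gets labelled as drift and subtracted.

I doubt that the closing block qualifies. In viscous, wetting ionic liquids, alumina diffusers give steady bubbles some 25–45% smaller after oscillation, probably through liquid entering and narrowing the pores. Recovery takes half an hour or may require drying. Glass in glycerol may differ, but if it behaves similarly, your line will slope downward and the reported benefit will be too small.

Please take the reference entirely from the opening block, on a clean, dry frit, with the cell isolated whenever the loudspeaker is being tuned. Report 1 − O/S, where S and O are the opening and oscillatory number-mean diameters, and estimate drift within the opening block. Extend the closing block to at least an hour and report it as a third condition, by time since switching. A steady-only session on a cleaned, dried frit should show whether time alone produces a similar fall. Do not pool the closing block with the baseline or use it to correct drift.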